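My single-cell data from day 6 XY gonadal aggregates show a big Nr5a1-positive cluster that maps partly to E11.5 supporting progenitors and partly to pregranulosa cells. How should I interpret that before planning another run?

I'd read it as supporting cells that are still largely uncommitted, with some drifting towards ovarian fate. Early pregranulosa cells closely resemble bipotential progenitors, so the label alone is weak evidence, and differentiation is incomplete on day 6. Still, in XY cultures the lack of a Sertoli match matters.

Subcluster those cells, regress out cell cycle, and remap against a reference containing both sexes from E10.5 to E13.5. Then look at the genes directly. Wnt4 and Runx1 without Foxl2 or Sox9 suggest they're simply early. Foxl2 with Fst and Irx3 suggests real ovarian drift, while Sox9 with Amh, Dhh and Ptgds marks emerging Sertoli cells. Sox9 with Pax8 suggests supporting-like cells instead. If both programmes appear in the same cells, exclude doublets first.

Check Ddx3y and Eif2s3y across the subclusters too, because Y loss is common in ESCs and would call for a fresh clone. Undetected Sry means little, as it is transient and poorly captured.

For the next run, sample days 5 to 8 by qPCR and SOX9/FOXL2 staining before paying for more sequencing. If the cells are just early, two more days should resolve them, but the mouse ovarian somatic recipe favours Foxl2 even in XY cells. If you're using it and want Sertoli cells, inhibit WNT from day 4 with 20 µM IWR-1 (lower doses are unproven), keeping 20 ng/mL BMP4 and 2 ng/mL FGF9, and compare Amh against vehicle on day 8. An XX line alongside will show whether your XY cells are behaving any differently.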